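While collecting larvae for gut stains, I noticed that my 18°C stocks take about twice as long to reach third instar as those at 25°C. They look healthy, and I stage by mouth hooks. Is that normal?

Yes, that's normal. Drosophila develop about half as fast at 18°C as at 25°C, and mouth hooks are a reliable way to identify the instar at either temperature.

These approximate times from egg laying are useful for planning:

- Third instar begins at about 3 days at 25°C and 6 days at 18°C.
- Wandering begins at about 4.5 to 5 days at 25°C and 9 to 10 days at 18°C.
- Adults emerge at about 10 days at 25°C and 19 to 20 days at 18°C.

For gut stains, bear in mind that third instar lasts around four days at 18°C, and mouth hooks won't tell you how far through it a larva is. The gut changes considerably once feeding stops, so use a 4 to 6 hour egg collection and take larvae that are still in the food. For tighter staging, pick them at the second to third instar moult and age them from there. A little blue dye in the food helps you exclude those that have started clearing their guts.

Rearing temperature also affects body size, fat stores and GAL4 activity, so compare larvae with controls raised at the same temperature. If you want both sets ready on the same day, start the 18°C collection about four days earlier for mid third instars.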